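A lipid analyst would naturally assume that a much better treatment leaves much less total lipid. In the kidneys of mice with Fabry disease, however, hydroxylated forms of the stored lipid resist enzyme therapy, keeping totals similar even when the other forms differ.

Worm biologists likewise expect scavenger cells to brighten when stimulated neurons release a fluorescent peptide. They may not, probably in part because other neurons secrete it all the time. A steady background can swamp a changing fraction.

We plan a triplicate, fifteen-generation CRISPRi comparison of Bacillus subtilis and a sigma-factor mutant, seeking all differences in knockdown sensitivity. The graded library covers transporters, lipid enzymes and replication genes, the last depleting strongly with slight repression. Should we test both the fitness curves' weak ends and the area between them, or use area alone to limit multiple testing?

Area also mixes a changing fraction with a steady one.

| Case | Can change | Steady background |
|---|---|---|
| Kidney | Non-hydroxylated lipid | Hydroxylated lipid |
| Worm | Stimulated neurons | Probably other neurons |
| Replication genes | Weakest guides | Guides at the fitness floor in both strains |

Area alone could thus overlook a replication gene that becomes even more sensitive in the mutant.

Take the first option. Unlike the kidney total, area remains a primary measure, because it detects gradual responses. Alongside it, calculate mutant minus wild-type fitted fitness at zero predicted strength, leaving the intercepts unconstrained. Adjust for false discoveries across both sets of tests, and report the union with each gene's direction.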